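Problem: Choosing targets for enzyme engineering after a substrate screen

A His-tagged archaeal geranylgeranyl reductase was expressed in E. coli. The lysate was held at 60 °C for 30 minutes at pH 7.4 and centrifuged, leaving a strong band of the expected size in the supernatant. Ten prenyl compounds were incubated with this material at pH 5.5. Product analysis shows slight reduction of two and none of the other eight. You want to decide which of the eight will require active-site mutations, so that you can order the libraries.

A mostly blank screen arises either when an enzyme rejects the substrates or when little of it is dissolved during the reaction. This reductase can come through heating at neutral pH in solution and then largely precipitate at pH 5.5. Your gel preceded that change, so the libraries might target substrates the enzyme already accepts. Postpone the order and repeat the screen with protein that has never been heat-treated.

1. Size the preparation using mg = µM × mL × kDa / 1000. Budget roughly 0.15 mg per millilitre of well-optimized autoinduction culture.
2. Incubate fresh cells in 0.1 M Tris pH 8.0, 1 mg/mL lysozyme and 0.1 mM PMSF at 37 °C for one hour. Spin out the debris.
3. Load the supernatant onto a small amount of cobalt or nickel resin, and wash at neutral pH.
4. Release the enzyme with a minimal volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA, pH 7.4. Acidic elution costs yield. Imidazole can disrupt product derivatization and recovery, so test or remove it if you substitute it.
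5. Introduce the acid only now, by combining 30 µM enzyme, 100 mM succinate pH 5.5, 200 µM FAD and 500 µM substrate. Verify the mixture's pH, start with 65 mM fresh dithionite, and allow 80 minutes at 37 °C.
6. Run one such reaction with a known substrate before the rest. Confirm product formation, and centrifuge a matching sample to see by SDS-PAGE whether the enzyme stayed in the supernatant.

Only compounds that remain unreduced after these controls pass should become engineering targets.

Support for this failure is limited and qualitative. It may reflect subtle heat damage or aggregation with leftover host material. Putting your old preparation through step 6 will show whether it affected your screen.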